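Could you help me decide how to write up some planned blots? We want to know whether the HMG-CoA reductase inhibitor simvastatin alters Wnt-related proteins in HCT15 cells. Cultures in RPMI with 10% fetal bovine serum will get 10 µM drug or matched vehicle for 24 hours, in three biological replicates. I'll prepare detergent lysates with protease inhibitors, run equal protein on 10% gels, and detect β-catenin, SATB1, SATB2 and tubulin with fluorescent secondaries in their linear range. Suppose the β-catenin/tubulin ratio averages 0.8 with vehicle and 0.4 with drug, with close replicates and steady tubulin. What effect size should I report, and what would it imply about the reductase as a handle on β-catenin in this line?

Following β-catenin from dish to band, the first place to lose it is at harvest. Statins can make cells round up and detach, and dying cells cleave β-catenin into fragments that run below the main band. Washed-away cells take their tubulin with them, so detachment alone won't halve the ratio. For cleavage to do it, roughly half the harvested material would have to come from dying cells, which is unlikely at 24 hours in 10% serum and would be conspicuous.

At lysis, some junctional β-catenin can stay in the pellet with the cytoskeleton. To explain your result, the drug would have to move half the normally extractable pool there. Statins tend to weaken actin anchoring by reducing Rho prenylation, which should make extraction easier if anything. After that, transfer losses should affect both arms alike, and linear detection with steady tubulin preserves the proportion.

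I also wondered whether 10 µM could act through stress unrelated to the reductase. It is far above plasma concentrations in patients, but it is a usual culture dose, and enough of the lactone opens to the active acid to inhibit the enzyme strongly. Even the rounding and growth arrest at this dose generally follow from depletion of mevalonate products. An unrelated action would have to supply most of the decrease to overturn your reading, and that is the less likely explanation.

I would report a 50% reduction in β-catenin relative to tubulin (0.5-fold, or a log2 change of −1), with a confidence interval from your three replicates. This supports the reductase as a handle on β-catenin abundance in HCT15, probably indirectly through the mevalonate pathway. Write it as consistent with reductase inhibition, which a mevalonate rescue would turn into a firm attribution. A claim about Wnt transcriptional output would need its own readout.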